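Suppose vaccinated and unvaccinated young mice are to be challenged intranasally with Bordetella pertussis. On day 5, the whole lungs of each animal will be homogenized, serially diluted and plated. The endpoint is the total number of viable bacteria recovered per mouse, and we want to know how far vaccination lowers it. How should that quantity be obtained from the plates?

The endpoint is a whole-organ total. Homogenization pools all compartments, so recoverable bacteria number N = airway bacteria + tissue bacteria + surface bacteria. A sum cannot reveal its terms, which is why claiming pertussis entry into a lymph node's lymphoid tissue requires sections alongside culture. Here, N itself is wanted.

Plating volume v from a D-fold dilution of homogenate volume V gives an expected colony count C = Nv/(DV). Rearranging gives N = CDV/v, wherever the bacteria lay. Plate as usual, calculate N for each mouse, and compare the groups' log counts without adding histology.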